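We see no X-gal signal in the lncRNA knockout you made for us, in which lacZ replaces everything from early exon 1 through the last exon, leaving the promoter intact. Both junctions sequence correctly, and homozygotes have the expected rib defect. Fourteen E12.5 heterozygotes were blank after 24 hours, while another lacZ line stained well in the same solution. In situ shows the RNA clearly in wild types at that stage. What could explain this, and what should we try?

Most likely the allele is a good knockout but a poor reporter. Replacements starting in exon 1 often work, but neither correct junctions nor a phenotype guarantees staining. Your controls argue against faulty stain or the wrong stage, leaving three main possibilities:

1. The deletion may have removed regulatory or splicing elements in exon 1 or the first intron, which an intact promoter cannot replace. The mechanism is uncertain, but I would redesign by keeping both and replacing from exon 2 onward, giving lacZ its own start codon and Kozak sequence.
2. The lacZ RNA is made but poorly translated, because it stays nuclear or the retained exon contains an upstream start codon. A redesign would remove any interfering start codon and give lacZ its own Kozak sequence.
3. A selection cassette, if still present, is suppressing transcription. Crossing to the appropriate Cre or Flp deleter would remove it.

Start with RT-qPCR for lacZ and the remaining wild-type transcript in E12.5 heterozygous tissue that is positive by in situ, using DNase and no-RT controls. Little or no lacZ RNA favors the first or third explanation, while comparable levels favor the second. Also check for the cassette by PCR and sequence all of lacZ, since junction reads would miss an internal mutation.

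Staining lightly fixed homozygous cryosections for 48 hours may reveal weak activity. If those are blank too, map expression by in situ or with an exon 2 allele validated against it. That allele could retain functional RNA, so keep the current line for phenotyping, bearing in mind that loss of a DNA element could also contribute to the rib defect.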